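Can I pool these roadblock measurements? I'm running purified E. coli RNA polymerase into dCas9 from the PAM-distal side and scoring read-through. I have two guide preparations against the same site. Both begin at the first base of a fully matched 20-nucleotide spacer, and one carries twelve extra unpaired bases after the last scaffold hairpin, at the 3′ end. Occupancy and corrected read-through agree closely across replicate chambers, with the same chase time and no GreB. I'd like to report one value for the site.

Yes, pool them. Extra bases are a concern when they dangle from the guide's 5′ end. Polymerase arriving from the PAM-distal side peels the guide off from that end, and an unpaired tail there raises read-through, probably by helping RNA and DNA start to separate. A 5′ extension strengthens the block when it instead pairs with the displaced DNA strand. Your extra bases are at the 3′ end, so both guides present the same fully paired 5′ end, and your measurements agree. Report the pooled value with its uncertainty across chambers.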